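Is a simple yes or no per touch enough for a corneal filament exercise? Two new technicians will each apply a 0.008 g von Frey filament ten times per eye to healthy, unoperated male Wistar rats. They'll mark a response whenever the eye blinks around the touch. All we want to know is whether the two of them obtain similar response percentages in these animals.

Counting any blink is the usual rule, and its weakness is that it merges blinks during pressure with those on release. That matters a week after both lacrimal glands are removed, when pressure blinks drop but frequent release blinks make the eye look hypersensitive.

Your rats have their glands, though, and eyes with normal tears rarely blink on release, so separating the two would barely change the percentages. Have both technicians use the same hold and observation window, write down the rule, and go ahead with one yes or no per touch.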